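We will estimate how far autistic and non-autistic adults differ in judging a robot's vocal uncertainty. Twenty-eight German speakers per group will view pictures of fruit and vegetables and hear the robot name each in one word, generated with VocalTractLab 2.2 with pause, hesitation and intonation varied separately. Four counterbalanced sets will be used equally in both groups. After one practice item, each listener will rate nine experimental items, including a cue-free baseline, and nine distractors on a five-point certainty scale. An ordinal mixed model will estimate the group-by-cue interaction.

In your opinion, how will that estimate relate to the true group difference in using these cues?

Let's imagine we get the wrong answer despite perfect counterbalancing, and work backwards. One route is that listeners judge whether the robot named the picture correctly, or how clearly it spoke, instead of how certain it sounded. But both groups get the same pictures and voice, and we measure each cue against a baseline. A general dislike of synthetic speech therefore drops out. To distort the interaction, these impressions would have to swamp the cues or alter their effects in one group, which seems unlikely with familiar words and an explicit question about certainty.

A second route is scale use. If one group avoids extreme ratings, we could mistake its smaller shifts for weaker cue use. Our ordinal model handles uneven category spacing, and listener intercepts absorb generally high or low ratings, though neither automatically handles a narrower response range. We would need a substantial, systematic group difference, and nothing here points to one. We can check by letting response spread vary by group.

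Then we count the information: 56 listeners give 504 experimental ratings, with only one per condition each. As a rough guide, 28 per group gives a 95% interval of about half a standard deviation either side of the difference in listeners' cue effects. We could easily miss a small difference, but that noise has no preferred direction.

We should therefore expect an approximately unbiased but fairly imprecise estimate of the true group difference for these cues in this robot voice. We can proceed as planned and read the interval as the range of differences compatible with the ratings.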